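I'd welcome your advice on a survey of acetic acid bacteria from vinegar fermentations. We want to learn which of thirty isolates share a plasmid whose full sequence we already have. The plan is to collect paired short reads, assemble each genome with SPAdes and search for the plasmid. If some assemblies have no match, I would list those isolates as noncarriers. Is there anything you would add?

An assembly is a processed version of your reads: they are turned into a graph, and contigs are drawn from that graph. In E. coli, SPAdes can omit a whole plasmid from both, even with reads sufficient to reconstruct it. Your organisms are untested in this respect, so allow for the same loss and regard unmatched isolates as unresolved.

I would remove adapters from their reads, trim at Phred 20 and run plasmidSPAdes on the pairs using default settings. For E. coli, that rescues about half of the omitted plasmids. Align every bin, or proposed plasmid, to your reference with QUAST. Take aligned length over reference length as recall and aligned length over bin length as precision, and accept a harmonic mean of at least 0.95. Keep your first set of hits too, as plasmidSPAdes misses others.

Because failure to reconstruct settles nothing, finish by mapping the remaining isolates' reads to the reference. List those with nearly complete coverage, including plasmid-specific regions, as likely carriers. List those with good chromosomal depth but nothing over those regions as "not detected in the reads".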